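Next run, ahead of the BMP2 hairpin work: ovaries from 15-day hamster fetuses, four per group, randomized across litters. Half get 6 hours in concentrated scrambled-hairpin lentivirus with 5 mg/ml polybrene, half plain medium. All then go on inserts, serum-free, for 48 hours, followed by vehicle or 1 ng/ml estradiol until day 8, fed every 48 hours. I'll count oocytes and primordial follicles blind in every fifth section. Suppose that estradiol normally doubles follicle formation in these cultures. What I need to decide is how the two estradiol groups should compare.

Let's imagine that the plain-medium ovaries double their follicles with estradiol, the counting is sound, and yet the scrambled-hairpin ovaries barely respond. We would be tempted to blame the virus, so we should work back through what those six hours contained.

Could infection itself do it? Concentrated vector can provoke innate responses, and hairpins can have off-target effects. To erase a doubling, though, these would have to disable much of the oocyte or pregranulosa population. With a brief exposure, limited penetration into intact tissue and 48 hours of recovery, we would expect a modest effect at most.

Now we come to the polybrene. The usual working concentration is roughly 4 to 8 micrograms per ml, so 5 mg/ml is about a thousand times too much and is really a stock concentration. This polycation damages membranes, and sensitive cells suffer at tens of micrograms per ml. Even if only one percent of that concentration reached the interior of these tiny ovaries, it would be about 50 micrograms per ml, while the outer layers would get the full dose. Recovery time cannot replace dead oocytes. Our controls cannot identify the cause, because virus and polybrene always go in together and the plain-medium group gets neither.

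As written, then, we should expect the two estradiol groups to differ sharply. The plain-medium ovaries should show their doubling, while the virus-treated ones will probably degenerate, with far fewer oocytes, few primordial follicles and little interpretable response. Their vehicle partners will be damaged too. We should check whether mg is a slip for micrograms, use about 5 micrograms per ml, and add a polybrene-only group. With that correction, we would expect the two estradiol groups to be similar, each at about twice its own vehicle control.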